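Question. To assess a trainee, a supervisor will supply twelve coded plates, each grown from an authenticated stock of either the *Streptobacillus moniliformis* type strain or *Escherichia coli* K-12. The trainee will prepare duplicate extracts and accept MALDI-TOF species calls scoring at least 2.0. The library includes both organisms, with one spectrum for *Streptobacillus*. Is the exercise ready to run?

Model answer. A lone reference raises the possibility that something unsurveyed shares the identifying signal, much as a mouse blood vessel label also marks placental trophoblast, probably through shared gene expression. Among unknown streptobacilli, a sister species at about 89% genome identity can pass 2.0 and both diagnostic PCRs while distant ones fail, leaving only the genus established. Findings differ among laboratories, so those naming unknowns should check.

That error requires a close relative among the samples. These plates contain only two authenticated, very distant organisms, so a *Streptobacillus* match has just one possible source. Run the exercise as written, accept scores of 2.0 or above, and mark the calls against the supervisor's key.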